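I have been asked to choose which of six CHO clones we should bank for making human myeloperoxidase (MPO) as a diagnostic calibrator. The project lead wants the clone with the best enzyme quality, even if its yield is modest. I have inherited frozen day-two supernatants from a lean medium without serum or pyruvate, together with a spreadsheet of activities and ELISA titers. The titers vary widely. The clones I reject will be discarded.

My first thought is to sort by activity over titer, but that assumes the enzyme stayed intact in the flask. Cells make hydrogen peroxide, as does medium under light, and it kills MPO permanently without removing its ELISA signal. The lean medium probably made that worse, especially for low producers. I could throw away our best clone, and nothing I add to the frozen tubes will repair them.

So I need fresh cultures with catalase present from the start. I'll use complete medium, keep it dark, and try a dose series around 0.5 µM in every clone. That concentration is tolerated but unoptimized, and rescue has only been seen in a few lines. My working dose must put all six on their specific activity plateau. I'll also run each clone without catalase, plus untransfected CHO with it.

I'll feed fresh supplemented medium every 24 hours and pool both days the same way throughout. Each collection gets 50 nM catalase and 1 mM PMSF, a clearing spin, and a place at −80°C.

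Weak producers may need concentrating. For those, I'll dilute roughly 7 mL twofold in catalase-containing pH 7.3 buffer, load 50 µL of SP-Sepharose, rinse with 200 mM NaCl, elute at 1 M and dialyze.

I can't put TMB straight into these samples, since catalase would consume the substrate peroxide and serum interferes. I'll catch MPO on high-binding wells coated with polyclonal antibody at 2 µg/mL, wash, then allow 30–45 minutes with TMB. The ELISA goes in different wells because the reaction can damage antigen. The same purified stock will supply both curves, roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen.

My score is 100 × active / total, and I'll check that protected samples come near the standard. Only a deficit persisting at saturating catalase counts against a clone's enzyme. If the scores converge, I'll choose on yield and recommend keeping the protection during production.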